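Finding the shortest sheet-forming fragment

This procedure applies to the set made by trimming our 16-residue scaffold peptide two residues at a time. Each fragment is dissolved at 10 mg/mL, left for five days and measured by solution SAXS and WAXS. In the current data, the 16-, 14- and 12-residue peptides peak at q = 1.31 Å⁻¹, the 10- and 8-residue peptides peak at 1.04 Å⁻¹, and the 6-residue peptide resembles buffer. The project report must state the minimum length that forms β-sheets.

A quick answer of twelve residues could be four too high, because β-sheet fibrils do not always give the strand reflection.

1. Convert positions with d = 2π/q, obtaining 4.8 and 6.0 Å. Read the switch as altered packing. An oblique lattice may suppress the former, while the latter may be lamination despite falling short of 8–12 Å.
2. Let infrared settle which fragments form sheets. Remove trifluoroacetate and measure each in D₂O at 10 mg/mL on day five, with unchanged acidity and counterion, since structure depends on conditions and age. Look for an intense, narrow amide I band around 1620 cm⁻¹.
3. Image by cryo-EM. A true nonassembler lacks fibrils as well as that band, and barely scatters.
4. Fit elliptical cylinders to the SAXS curves and compare areas, πab, from semiaxes a and b. Larger sections or bundles support repacking.
5. Report the shortest fragment with both the band and fibrils. Keep lamination tentative, because it is inferred by analogy and needs testing on aligned specimens.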